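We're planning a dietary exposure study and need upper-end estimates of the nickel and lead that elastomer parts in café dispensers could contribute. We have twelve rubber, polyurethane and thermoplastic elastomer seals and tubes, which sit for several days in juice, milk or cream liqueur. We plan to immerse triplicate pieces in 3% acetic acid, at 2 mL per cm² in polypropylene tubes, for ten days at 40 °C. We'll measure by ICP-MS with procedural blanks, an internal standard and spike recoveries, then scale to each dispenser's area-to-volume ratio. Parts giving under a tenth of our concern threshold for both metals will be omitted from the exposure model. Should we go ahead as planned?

We want upper-end estimates, so the error that matters is a falsely low result that removes a part from the model. Ten days at 40 °C exceeds several days of chilled or room-temperature contact, and 2 mL per cm² is unlikely to saturate with trace nickel or lead acetate. The acid limits losses to polypropylene, while our blanks, internal standard and spikes cover contamination and matrix effects. Those controls only validate the measurement of metal that has left the part, though.

So will acetic acid extract at least as much as the drinks do? For metal in oxides, mineral fillers and surface residues, probably. At about pH 2.5, it is more acidic than most juices and far more so than milk. Citrate can complex metals, but the longer, warmer exposure and tenfold margin give us reasonable cover.

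Milk and cream liqueur also contain fat, and the liqueur adds ethanol. These can penetrate elastomers and extract additives that barely dissolve in aqueous acid. That matters because the metal can belong to the additive itself: nickel dibutyldithiocarbamate is a fat-soluble antidegradant used in some rubbers, and organic lead compounds have also been used in compounding. We don't know whether our twelve parts contain any. If one does, it could release little into acid and much more into cream, and we have no basis for assuming that the difference stays within a factor of ten. Spikes of dissolved metal would still recover perfectly.

The plan therefore risks discarding a real contributor, and we should change the omission rule. We run the acid test as designed, but before dropping any part used with milk or liqueur, we expose fresh pieces to that drink for the longest service time at the warmest service temperature. We then digest and measure the whole liquid alongside an unexposed drink blank, carry the higher of the acid and drink estimates forward, and omit the part only if both fall below our cutoff.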